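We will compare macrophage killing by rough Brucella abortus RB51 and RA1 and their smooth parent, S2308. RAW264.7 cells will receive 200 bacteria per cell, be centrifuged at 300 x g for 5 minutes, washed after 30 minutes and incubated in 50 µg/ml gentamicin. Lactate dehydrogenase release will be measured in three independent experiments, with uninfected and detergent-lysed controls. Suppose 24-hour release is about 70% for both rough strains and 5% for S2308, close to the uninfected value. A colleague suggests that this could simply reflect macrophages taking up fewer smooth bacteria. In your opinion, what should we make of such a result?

My first thought is that the colleague is probably right about uptake. Rough Brucella generally enter macrophages more readily than smooth ones, potentially by tenfold or more, so equal inocula won't give equal internal doses.

But could that alone explain 70% against background? Either most macrophages would have to escape S2308 infection, or smooth bacteria would have to be equally lethal once numerous enough. With 200 bacteria per cell and centrifugation, even a rough estimate of 1% uptake gives two per cell, so I'd expect a substantial infected fraction, and its death should register. S2308 also begins multiplying within the 24 hours, and smooth Brucella characteristically reach heavy intracellular loads while leaving the host cell intact. Higher uptake could amplify rough-strain killing, but I doubt that matching it would make S2308 comparably lethal.

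I would therefore read the result as showing that both rough strains kill RAW264.7 cells under these conditions while their smooth parent largely spares them, with unequal uptake unlikely to be the whole explanation. I wouldn't turn the percentages into a potency ratio per internalized bacterium. That further claim would need early gentamicin-protected counts and a comparison at matched intracellular loads.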